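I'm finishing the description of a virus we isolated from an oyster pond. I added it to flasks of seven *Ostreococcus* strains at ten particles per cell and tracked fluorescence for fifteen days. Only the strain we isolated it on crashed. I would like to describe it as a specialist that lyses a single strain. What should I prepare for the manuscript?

Lysis scores arise from a virus and host meeting under particular assay conditions, and yours describe only liquid. On less susceptible strains, flasks can miss roughly half of what plates detect, although occasionally only flasks show lysis. Retest all seven strains both ways, sharing lysate, starters, light and temperature. Alongside your flask protocol, embed exponentially growing cells in 0.15% agarose, spot 3 µl in duplicate and read clearing after seven days. Repeat disagreements with dilutions, looking for discrete plaques. Present each format separately before deciding whether "specialist" fits.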